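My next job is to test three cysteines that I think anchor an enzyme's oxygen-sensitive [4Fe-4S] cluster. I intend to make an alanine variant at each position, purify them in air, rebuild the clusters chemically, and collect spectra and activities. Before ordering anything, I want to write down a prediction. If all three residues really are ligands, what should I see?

My instinct says three colourless, inactive proteins, but real ligands needn't behave that way. In Thermotoga maritima LarE, each reconstituted single variant has almost full 410 nm absorbance and roughly two-thirds of the coupled-assay signal. My enzyme may differ, so that is a risk to check. As planned, I could end up rejecting a correct assignment.

Where would a defect show? In LarE it is plain before reconstitution, when A410/A280 is about half that of wild type. So I need two rounds of spectra. I'll take the first straight after identical purifications, at 100 μM protein with matched air exposure, and the second after reconstituting and desalting everything in parallel with wild type.

I also can't call anything inactive until I've assayed it. The rebuilt proteins will stay anoxic and run against diluted wild-type standards and a no-enzyme blank.

If a single has no peak and only background activity while wild type has its cluster and works, that's my negative control. If the singles stay active, I'll make the doubles and triple, look for stepwise loss, and take the triple forward as candidate control, checking its fold and reconstituted spectrum.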